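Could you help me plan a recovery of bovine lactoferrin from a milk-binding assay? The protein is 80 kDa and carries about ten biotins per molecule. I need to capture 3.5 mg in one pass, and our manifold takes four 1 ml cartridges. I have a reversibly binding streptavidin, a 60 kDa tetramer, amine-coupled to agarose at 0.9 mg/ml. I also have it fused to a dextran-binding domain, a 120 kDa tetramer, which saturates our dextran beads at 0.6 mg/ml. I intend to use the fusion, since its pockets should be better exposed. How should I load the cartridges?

Plan on the agarose. Your fusion probably binds more lactoferrin per molecule, but four cartridges hold too few molecules of it.

1. Identify what is scarce. The fusion saves preparation time because it can be immobilized straight from crude extract. Your limit is 4 ml of bed, so capacity per millilitre decides.

2. Convert each loading to nmol per ml of settled resin. Divide mg/ml by the mass of the whole assembled ligand in kDa, and multiply by 1,000. The agarose carries 15 nmol/ml and the dextran carries 5. Milligrams disguise this threefold gap because the fusion is heavier, and adding more fusion cannot help saturated beads.

3. Multiply density by targets bound per ligand. Assume two usable sites per tetramer, since a bulky protein probably blocks the neighbouring pocket. Start with efficiencies of 0.5 for amine coupling and 0.75 for oriented anchoring. Capacity in mg/ml is density × sites × efficiency × target kDa ÷ 1,000. The agarose gives 15 × 2 × 0.5 × 80 ÷ 1,000 = 1.2 mg/ml, and the fusion gives 0.6 mg/ml.

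4. Allow for partial saturation. If you run the fusion beads half saturated so that detached ligand can rebind, halve their figure again.

5. Multiply by bed volume and load to about 80%. Four agarose cartridges should take about 3.8 mg, against 1.9 mg for saturated fusion beads. Apply just under 0.9 mg to each.

6. Check one cartridge first, because those efficiencies rest on little evidence and may differ for lactoferrin. Overload it with labelled protein in clean buffer, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input. Measure the eluate too, since binding does not guarantee recovery.

Keep the labelling heavy if you ever use the fusion, as it may hold singly biotinylated protein too weakly for purification.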